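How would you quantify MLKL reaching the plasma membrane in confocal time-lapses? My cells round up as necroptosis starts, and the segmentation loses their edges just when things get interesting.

I'd segment on an independent membrane marker, such as mCherry-CAAX or a far-red equivalent, so the outline never depends on MLKL. Run Cellpose on that channel, retrain it on a few dozen corrected frames spanning flat to rounded cells, and link the masks in TrackMate. CellMask Deep Red is a quicker alternative for short movies, but it internalizes over time.

For each cell, measure background-subtracted MLKL in a band about 0.5 µm wide on the outline, and divide by the cytoplasmic mean, excluding the nucleus. Rounding alone can brighten the rim, so put cells expressing free fluorescent protein through the same treatment and analysis. Count membrane puncta too, because averaging dilutes MLKL hotspots.

Check whether the lost edges are really a focus problem, since rounding lifts the cell's equator above your original plane. Take stacks covering about 20 µm in 1 µm steps every two to three minutes, and measure at the widest section.

Include an impermeant DNA dye, end each trace at dye entry, and align cells to that moment, as death is very asynchronous. For movies you already have, draw three or four line scans across each cell's edge at key frames, locating it by transmitted light if available, and report the edge-to-cytoplasm ratio.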